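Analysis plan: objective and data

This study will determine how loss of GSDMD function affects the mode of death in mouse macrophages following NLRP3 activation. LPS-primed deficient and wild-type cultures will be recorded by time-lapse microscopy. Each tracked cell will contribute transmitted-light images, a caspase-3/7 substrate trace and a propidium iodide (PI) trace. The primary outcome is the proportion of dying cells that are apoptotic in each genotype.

Only cultures stimulated with 5 mM ATP will enter the morphological analysis. Nigericin can give deficient cells a necrotic appearance during apoptotic caspase activation, possibly through osmotic stress, and the resulting undercount could reverse our conclusion. Because reports are inconsistent across laboratories, the analyst will first check morphology under each trigger against caspase-3 and caspase-8 cleavage.

Recordings will include a baseline and frames every few minutes from ATP addition until after two hours. Substrate positivity also accompanies pyroptosis and will not determine class. We will compute PI onset minus substrate onset per cell. With no validated threshold available, the wild-type distribution will set the window for simultaneity.

- Apoptosis will require shrinkage, fragmentation and a lag clearly above that window, regardless of subsequent lysis.
- Primary lysis will require swelling and a lag within it.
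- Other dying cells will be reported as ambiguous.

Transient blebbing will not be scored as death, and ATP-treated NLRP3-deficient cultures will identify inflammasome-independent changes. Classifications will be checked against population curves normalized to detergent-permeabilized wells matched for genotype and density.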